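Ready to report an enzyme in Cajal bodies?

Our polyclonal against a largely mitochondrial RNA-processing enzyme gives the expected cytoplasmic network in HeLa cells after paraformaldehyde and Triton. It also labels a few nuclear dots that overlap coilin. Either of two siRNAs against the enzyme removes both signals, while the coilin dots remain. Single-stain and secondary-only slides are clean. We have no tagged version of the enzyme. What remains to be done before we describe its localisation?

The dots lose their enzyme staining after knockdown while coilin stays put. That shows that the bodies survive and that their signal depends on your protein, so go ahead and quantify it.

A tagged version becomes necessary when bodies fail to stain and someone wants to conclude that the protein is missing. Antibodies can overlook a target in nuclear puncta despite labelling it elsewhere, so such a claim requires testing them on puncta visibly loaded with fluorescent target. Yours already detects the native enzyme there, and cloning a fusion for that purpose would add nothing.

Draw masks from the coilin channel. Subtract background from the enzyme channel, then divide the mean within each mask by the mean in adjacent nucleoplasm. Summarise by cell and by independent experiment, and display control and siRNA images with identical settings.

With ratios reproducibly above one, you can state that the endogenous enzyme is enriched in Cajal bodies. Whether it binds coilin is a separate question, which overlap cannot answer.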